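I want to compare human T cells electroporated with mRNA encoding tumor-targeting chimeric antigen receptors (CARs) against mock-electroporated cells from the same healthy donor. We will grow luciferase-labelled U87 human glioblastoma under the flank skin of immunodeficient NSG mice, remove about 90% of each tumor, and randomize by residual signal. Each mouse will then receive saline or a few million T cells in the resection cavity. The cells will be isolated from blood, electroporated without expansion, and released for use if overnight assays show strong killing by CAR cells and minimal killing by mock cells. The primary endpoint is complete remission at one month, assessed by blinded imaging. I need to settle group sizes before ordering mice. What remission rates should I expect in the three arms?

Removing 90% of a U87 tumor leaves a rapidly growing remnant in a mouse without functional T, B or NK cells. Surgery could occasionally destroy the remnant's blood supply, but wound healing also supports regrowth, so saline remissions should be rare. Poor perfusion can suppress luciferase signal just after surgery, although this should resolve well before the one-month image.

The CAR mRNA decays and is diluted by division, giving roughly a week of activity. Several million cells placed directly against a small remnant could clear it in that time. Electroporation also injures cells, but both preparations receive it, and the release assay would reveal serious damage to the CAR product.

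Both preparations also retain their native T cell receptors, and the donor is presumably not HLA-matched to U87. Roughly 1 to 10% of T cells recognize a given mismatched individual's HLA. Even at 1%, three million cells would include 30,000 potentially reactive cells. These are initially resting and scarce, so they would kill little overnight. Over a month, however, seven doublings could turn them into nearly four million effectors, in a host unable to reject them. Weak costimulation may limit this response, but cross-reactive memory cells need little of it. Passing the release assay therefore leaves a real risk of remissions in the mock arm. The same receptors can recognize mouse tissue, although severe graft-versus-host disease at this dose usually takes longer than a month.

Group size then hinges on whether mock remissions are occasional or usual, and nothing in the design settles that. It took experiments to find that they are usual: unexpanded cells placed against a small flank remnant often eliminate it within about three weeks. Support for this is limited, and the role of HLA mismatch is unproven. A control arm near the ceiling leaves almost no remission benefit to detect at any affordable size. However, control regressions tend to begin only after the first week, so CAR killing should be visible before then.

The best planning values are essentially zero remission for saline and 80% or more for mock cells, with CAR cells doing no better and possibly worse. These rates are provisional, but one-month remission is very likely a poor primary endpoint. Power the study on tumor burden instead, imaging after surgery and every two days through day 8. Pilot the intended donor first, to measure variability and see when mock regression starts, and order mice from those results.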